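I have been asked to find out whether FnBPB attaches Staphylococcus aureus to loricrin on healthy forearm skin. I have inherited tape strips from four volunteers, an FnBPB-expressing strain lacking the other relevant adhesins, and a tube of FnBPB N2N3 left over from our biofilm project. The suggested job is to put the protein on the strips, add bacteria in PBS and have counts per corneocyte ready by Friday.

That biofilm connection worries me. If N2N3 self-associates, it might cover loricrin while catching bacterial FnBPB, even without added zinc. I could then mistake unchanged counts for an irrelevant ligand. I'll make ClfB N2N3, which also binds loricrin, my main blocker, alongside buffer, FnBPB and nonbinding ClfA, with all proteins at 6 µM. I'll score the clumped fraction as well as totals. Inhibition by ClfB but not ClfA would support shared ligands. Bridging is unproven, so if FnBPB produces clumps, I'll check whether the immobilised domain selectively captures FnBPB-positive bacteria.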